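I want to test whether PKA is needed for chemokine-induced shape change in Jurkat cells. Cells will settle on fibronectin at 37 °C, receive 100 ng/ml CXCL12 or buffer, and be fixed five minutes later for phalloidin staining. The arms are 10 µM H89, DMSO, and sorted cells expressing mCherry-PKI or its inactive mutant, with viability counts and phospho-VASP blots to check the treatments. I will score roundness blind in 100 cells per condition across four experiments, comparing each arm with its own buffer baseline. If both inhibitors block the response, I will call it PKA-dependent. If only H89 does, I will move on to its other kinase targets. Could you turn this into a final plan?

Roundness works best as a chemokine readout when cells start spherical and then polarize. Jurkat cells on fibronectin may already be spread or irregular, and H89 could alter that resting shape through targets such as ROCK. Your buffer baseline for each arm covers this, because it will show whether a treatment has removed the response or simply left little room for one. The DMSO and inactive-mutant arms will likewise show whether five minutes of CXCL12 gives a measurable change.

The larger risk would be crediting PKA with an off-target effect of H89, but PKI inhibits by a different and much more selective mechanism, and its mutant controls for expression and sorting. The reverse error is that too little PKI could make a real PKA requirement look like an H89 artifact. Sorting makes that less likely, and your phospho-VASP blots should expose it. Viability counts address rounding caused by dying cells, while blinding protects the scoring. I see no likely failure that these controls would miss, although four experiments may leave a small partial effect unresolved.

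Go ahead as designed. Settle the H89, DMSO, PKI and mutant cells on fibronectin at 37 °C, add 100 ng/ml CXCL12 or buffer, fix at five minutes and stain with phalloidin, collecting viability counts and blots alongside. Score 100 cells per condition blind and calculate each arm's change from its own baseline. Compare H89 with DMSO and PKI with its mutant, using the four experiments as your replicates. If both inhibitors suppress the response, call it PKA-dependent. If only H89 does, and the blots show that PKI worked, move on to the other H89 targets.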